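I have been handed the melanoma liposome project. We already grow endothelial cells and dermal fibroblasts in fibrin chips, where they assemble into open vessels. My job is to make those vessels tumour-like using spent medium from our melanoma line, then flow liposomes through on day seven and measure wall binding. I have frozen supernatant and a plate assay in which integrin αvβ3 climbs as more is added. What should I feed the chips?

First I'll set the supernatant at about one-third of the feed. Half or more would boost integrin further, but it deforms networks until flow is unreliable, which my plates cannot reveal. Day-seven dextran passage must therefore decide the dose. That limit rests on qualitative colorectal evidence, so I'll try weaker mixtures for melanoma too.

I'll drop added VEGF and FGF after 24 hours, since one-third is known to work that way. Some labs get perfusable unconditioned vessels while keeping both, so I'll pilot each schedule with and without supernatant.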